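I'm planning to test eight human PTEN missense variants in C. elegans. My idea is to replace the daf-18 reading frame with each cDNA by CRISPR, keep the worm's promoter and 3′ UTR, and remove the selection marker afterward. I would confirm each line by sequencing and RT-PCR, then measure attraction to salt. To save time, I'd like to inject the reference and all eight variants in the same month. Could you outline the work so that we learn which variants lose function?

Change the construct before you inject anything. Between the daf-18 promoter and 3′ UTR, even reference PTEN can behave like a deletion, despite a correct insert and full-length mRNA. All nine lines could pass your checks and tell you nothing about the variants. The same cDNA at that locus restores behavior at least partway in the arrangement below.

1. Assemble the native promoter, GFP::T2A, the in-frame PTEN coding sequence with a stop codon, and the unc-54 3′ UTR, in that order. Follow these with a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP.

2. Cut just after the daf-18 start codon, and use homology arms of roughly 500 bp flanking the worm reading frame.

3. Leave the cassette in. It isn't known which feature makes this arrangement work, so keep GFP::T2A, the UTR and the cassette together.

4. Make a matched null with the same guide and arms, omitting PTEN.

5. Assay the reference strain, wild type and null on the same day. Form a gradient overnight from a 50 mM NaCl plug, and give 100–200 adults per plate 40 minutes. Calculate (A−B)/(A+B), where A is the count in the salt zone and B is the count in the control zone. Each plate is one replicate.

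6. Look for a reference score clearly above the null. It need not reach wild type.

7. Put the eight variants into the identical arrangement and compare each with the reference. Add a known inactive variant, which should resemble the null, to confirm that rescue depends on PTEN activity.

Spend this month's injections on the reference and the null, and start the variants once you see clear rescue.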